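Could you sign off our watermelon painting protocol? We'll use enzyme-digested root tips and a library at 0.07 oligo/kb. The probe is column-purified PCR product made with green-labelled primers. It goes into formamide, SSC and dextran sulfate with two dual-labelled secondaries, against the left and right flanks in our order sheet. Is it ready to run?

Your order sheet describes one strand, while your reaction makes two. Labels chosen by base pairing to one version of a sequence can't attach to its complement, so some of the material binds its target while contributing little signal.

In your case, half the flanks on the chromosome will recruit nothing. I'd suspect that thinly covered stretches will be hard to trace, costing you usable spreads.

Add the reverse complements of both secondaries, also green at both ends, so that each strand has both flanks covered. Premix all four at 10 µM, denature about 1 µL with the probe in 20 µL, and hybridize overnight at 37°C. The benefit outweighs their mutual annealing in cucumber, but needs confirming in watermelon. Image zero, two and four secondaries at one exposure, and adopt four if they're brightest, as they should be.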